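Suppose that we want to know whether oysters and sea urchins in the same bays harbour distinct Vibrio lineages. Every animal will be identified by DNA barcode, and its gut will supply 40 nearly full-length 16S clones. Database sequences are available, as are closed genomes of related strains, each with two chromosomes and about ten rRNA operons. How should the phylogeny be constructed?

Mislabelled hosts would spoil any such comparison, but barcoding takes care of them.

The harder problem is that cloning draws one member at a time from a family of repeated genes. If the members have diverged, a gene tree may divide them even when they come from the same cell. Here, drawing different operons from oysters and urchins could give one Vibrio two apparent identities, or blur a real difference between hosts.

This is an established hazard in Endozoicomonas, where about a third of sequences can fall outside the dominant copy type. For these vibrios it is a suspicion, and the closed genomes provide the test. Extract every 16S copy, label it by strain, and build a tree. If each genome's copies cluster together, pool the data. If they separate, find the blocks of differences that distinguish them repeatedly across strains. Classify clones and database sequences alike by those blocks, withhold ambiguous ones, and analyse each well-represented type alone.

In either case, infer likelihood, parsimony and Bayesian trees. Filtered Endozoicomonas trees can still differ on roughly two-thirds of splits, so measure the disagreement here, and accept only oyster or urchin clades that all three methods recover.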